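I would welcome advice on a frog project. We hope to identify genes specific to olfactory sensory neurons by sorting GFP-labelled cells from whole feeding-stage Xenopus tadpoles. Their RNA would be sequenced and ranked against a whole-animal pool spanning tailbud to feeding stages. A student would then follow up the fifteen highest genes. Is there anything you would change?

Use whole tadpoles of the sorted stage as your reference, and test a pilot sort against them by qPCR for pancreatic elastase and a known olfactory marker. When zebrafish sensory accessory cells are ranked against mixed-stage larvae, pancreatic enzymes can come first despite GFP-versus-PE gating, with true markers a hundred or more places down. Tadpoles may show the same pattern, so annotate your hits by organ too. Unless elastase is unenriched and no unrelated organ dominates, have the student spread those fifteen picks across at least 150 ranks. Keep only genes that whole-mount in situ hybridization places in the olfactory neurons.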